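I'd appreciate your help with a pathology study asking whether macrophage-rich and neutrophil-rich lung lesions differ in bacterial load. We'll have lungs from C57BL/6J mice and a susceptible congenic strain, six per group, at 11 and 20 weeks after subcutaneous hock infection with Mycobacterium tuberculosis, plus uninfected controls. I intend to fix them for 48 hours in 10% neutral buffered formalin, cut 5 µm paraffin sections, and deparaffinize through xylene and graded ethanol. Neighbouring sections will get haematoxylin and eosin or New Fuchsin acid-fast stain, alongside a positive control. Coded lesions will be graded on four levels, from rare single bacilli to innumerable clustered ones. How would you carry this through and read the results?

Your sections set the detection floor. A square millimetre cut at 5 µm contains 0.005 cubic millimetres, so one visible bacillus represents roughly 200,000 per millilitre of lesion. A blank lesion therefore needn't be sterile. At the other extreme, "innumerable" saturates, but that only hides differences among heavily loaded lesions.

Some bacilli may also stain poorly because of their physiological state or solvent processing, and your positive control won't exclude lesion-specific losses. However, your scale probably spans a hundredfold or more. Missing half the organisms would shift a borderline grade, whereas turning innumerable clusters into rare singles would require missing roughly 99%, selectively in one lesion type. That is unlikely, although mycobacterial immunostaining of a few sparse lesions would check it.

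I would proceed as planned. Classify lesions on H&E, recording necrosis separately, then grade matching areas under oil immersion with consistent decolourization. Compare lesion types within mice where possible, accounting for mouse, strain and time, since neutrophil-rich lesions may cluster in the susceptible strain. I expect higher grades in neutrophil-rich lesions and mostly scattered bacilli in macrophage-rich ones. Read that as a difference in stainable bacterial load, which doesn't establish viability or whether neutrophils cause the increase.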